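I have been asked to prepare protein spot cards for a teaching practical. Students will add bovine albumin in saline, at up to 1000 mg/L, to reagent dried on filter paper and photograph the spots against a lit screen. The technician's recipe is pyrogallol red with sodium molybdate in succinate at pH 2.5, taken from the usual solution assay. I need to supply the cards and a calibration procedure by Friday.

My first question is whether the solution pH will carry over to paper. With tetrabromophenol blue or bromocresol green, I would start about one unit higher, because the conventional recipe can give a much shallower calibration once dried on cellulose. Those dyes are pH indicators whose colour balance shifts when protein binds.

This reagent is pyrogallol red–molybdate, a metal–dye complex, and that advice does not transfer to it. Raising its pH is not expected to steepen the line, and going as high as pH 4 can bend it. I will keep pH 2.5 and calibrate normally.

1. I will make one batch of reagent to the technician's recipe, apply equal volumes to identical paper zones, and dry the cards away from light.

2. I will prepare 0, 100, 250, 500, 750 and 1000 mg/L albumin in the same saline as the unknowns, and apply a fixed volume of each in triplicate.

3. I will photograph every card after the same interval, using 15 minutes as my working choice, with lighting, distance, exposure and white balance fixed.

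4. I will take the mean red value from an equal central area of each spot, plot it against concentration, and fit the straight portion. The residuals will show me where that portion ends.

5. I will calculate the detection limit as 3.3 times the standard deviation of the intercept divided by the slope magnitude.

6. I will calculate each unknown as (red value − intercept) ÷ slope. Anything beyond the linear range will be diluted, repeated and corrected for dilution.

7. I will check an independently prepared standard before releasing the batch.

Evidence on this reagent's behaviour on paper is thin, so that trial calibration is my check that the cards cover the range we need. Each student group will run its own standards beside its unknowns.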